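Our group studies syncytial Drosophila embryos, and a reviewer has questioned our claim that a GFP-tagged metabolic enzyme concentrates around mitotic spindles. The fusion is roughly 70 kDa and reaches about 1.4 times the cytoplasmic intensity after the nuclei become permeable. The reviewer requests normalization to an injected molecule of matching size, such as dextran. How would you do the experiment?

I would select the polymer before matching its size, beginning with polyethylene glycol (PEG). In worm embryos, dextrans large and small become concentrated in the spindle region once the envelope opens, but PEG does not. Should dextran reach even 1.4-fold in your flies, the requested normalization would remove your entire signal. This behavior has little evidence behind it and needs checking in Drosophila.

1. Inject nonreactive rhodamine-PEG alone, initially at a size of 20–40 kDa. Look for dark interphase nuclei that fill to about the cytoplasmic level in mitosis. Replace the dye or polymer if they become clearly brighter.
2. Confirm the final level using embryos with free GFP, which cannot check entry timing because it enters intact nuclei.
3. Record the enzyme and PEG together. Leave out centrosomes and express each spindle signal relative to concurrent cytoplasm.
4. When PEG is steady, divide the enzyme's value by PEG's, and show both original curves.

Give the reviewer dextran as a separate comparison for nonspecific accumulation. Describe any excess over PEG as enrichment beyond passive entry, since specific binding needs further evidence.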